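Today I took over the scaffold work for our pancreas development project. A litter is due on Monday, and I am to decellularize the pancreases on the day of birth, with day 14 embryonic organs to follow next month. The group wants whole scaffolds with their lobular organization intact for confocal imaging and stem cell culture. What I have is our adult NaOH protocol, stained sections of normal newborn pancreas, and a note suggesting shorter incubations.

Shorter incubations will not be enough. Even 20 minutes in 10 mM NaOH turns newborn pancreas into a compact mass with fragmented basement membranes. The cells are probably propping up the young matrix, so I must strengthen it while they are still there.

Aldehydes would fix the cell contents as well. The carbodiimide EDC couples carboxyl groups to amines and is thought not to enter intact cells. It therefore has to come before any solvent, detergent or hypotonic lysis.

I will agitate at every stage and rinse well with ultrapure water after each of the first four.

1. I will place freshly dissected organs in 5 mM EDC hydrochloride (0.96 mg/mL) in 0.1 M MES, pH 4.7, for 5 minutes at room temperature. The solution must be fresh and free of Tris and EDTA, which compete in the reaction.
2. I will give them 2 hours in acetone, replaced halfway. The embryonic organs will get 30 minutes.
3. I will use 10 mM NaOH only until they are fully transparent, roughly 20 minutes for newborns and 8 for embryos.
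4. I will digest with about 500 U of DNase I at 37°C, allowing 2 hours for newborns and 30 minutes for embryos.
5. I will wash for three days in PBS with penicillin and streptomycin, then soak in medium for 4 hours.

The case for this rests on qualitative imaging, so I want native tissue and scaffolds without EDC alongside. Sections and whole mounts should show open acini and ducts with continuous laminin and collagen IV. Nuclei, cytoplasm and E-cadherin should disappear. If E-cadherin persists only with EDC, I will reduce the crosslinking.

I should also warn the group that most sulfated glycosaminoglycans will still be lost, and that stem cells seeded on top should survive but will mostly remain outside.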